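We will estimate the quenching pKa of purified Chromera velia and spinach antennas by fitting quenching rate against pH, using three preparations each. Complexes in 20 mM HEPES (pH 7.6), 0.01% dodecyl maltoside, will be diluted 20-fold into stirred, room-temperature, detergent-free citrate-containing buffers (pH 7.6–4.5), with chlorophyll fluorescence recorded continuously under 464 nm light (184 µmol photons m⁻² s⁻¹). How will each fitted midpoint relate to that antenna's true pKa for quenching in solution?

Each fitted midpoint should be a good estimate of that antenna's effective pKa for quenching under these solution conditions, and the two can be compared directly. Dilution lowers dodecyl maltoside to 0.0005%, far below its critical micelle concentration of roughly 0.009%. The complexes can then associate and quench, and protonation speeds that process, so the rate should rise sigmoidally as pH falls.

Could acid and detergent loss instead lower fluorescence by damaging the complexes? To shift the midpoint, damage would have to compete with quenching, which develops over seconds to tens of seconds. Chlorophyll is shielded within the folded protein, and loss of its magnesium should be much slower at pH 4.5 and room temperature. Lowering detergent mainly makes these complexes cluster with their folds intact, and brief, moderate illumination should bleach little pigment. Damage should therefore contribute little to the rates.

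We will fit each preparation separately, report the mean midpoint and spread for each species, and read a reproducibly higher midpoint as quenching that switches on at milder acidity.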